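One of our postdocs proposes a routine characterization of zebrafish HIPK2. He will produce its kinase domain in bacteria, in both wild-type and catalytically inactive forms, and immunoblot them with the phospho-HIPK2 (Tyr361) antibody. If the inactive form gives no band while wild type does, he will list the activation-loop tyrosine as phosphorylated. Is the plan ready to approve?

It needs one more lane. Inactivation erases every autophosphorylation site, so it identifies none. This antibody still recognizes bacterially produced, truncated rat DYRK1A after its target, Tyr321, becomes phenylalanine. Whether zebrafish HIPK2 behaves likewise is uncertain, so he cannot presume specificity.

He should make the corresponding phenylalanine mutant identically and blot all three at equal loading. Signal above the inactive lane means treating the antibody as not site-specific, while loss supports specificity only if autophosphorylation persists elsewhere. Approve it with that addition, and with "tyrosine autophosphorylation" as the default description.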